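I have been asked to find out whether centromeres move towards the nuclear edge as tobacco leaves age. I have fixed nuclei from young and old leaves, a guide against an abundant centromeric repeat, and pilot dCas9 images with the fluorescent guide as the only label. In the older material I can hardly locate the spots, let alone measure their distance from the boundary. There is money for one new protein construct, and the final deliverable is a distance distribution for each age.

My distances depend on detecting dim centromeres at both ages. I will order dCas9 flanked by six ALFA tags on each side, then detect it with an anti-ALFA nanobody–rabbit Fc minibody and fluorescent secondary. I was tempted by three per side, but that forfeits roughly half the brightness, which tracks total copies from three to twelve. Short spacers will not recover it. Twelve per side overshoots, giving dimmer foci and more haze. Since supporting evidence is slim, I will first check overlap with the guide signal and run no-guide slides.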